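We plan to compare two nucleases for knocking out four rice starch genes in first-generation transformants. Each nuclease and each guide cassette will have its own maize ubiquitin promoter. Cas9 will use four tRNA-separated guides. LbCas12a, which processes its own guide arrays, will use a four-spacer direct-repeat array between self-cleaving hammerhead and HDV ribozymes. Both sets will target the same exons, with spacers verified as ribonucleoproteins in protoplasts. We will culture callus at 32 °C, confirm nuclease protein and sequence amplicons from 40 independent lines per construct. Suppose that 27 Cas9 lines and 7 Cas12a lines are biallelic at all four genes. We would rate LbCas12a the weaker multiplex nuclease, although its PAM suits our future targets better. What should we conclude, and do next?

Let's see what 27 against 7 can bear. With 40 independent lines each, chance is a very poor explanation. Cold sensitivity is the familiar excuse for LbCas12a, but 32 °C largely removes it. Protein is confirmed, the exons are shared and the spacers work, so absent enzyme, different loci and dead guides are unconvincing too.

But those spacers were verified as ribonucleoproteins, with the guides already made. That says nothing about how well the plant supplies them from the array. Matching promoters only matches the start of that process. The Cas9 guides are cut out by the host's tRNA enzymes, whereas Cas12a must recognize a properly folded hairpin in each repeat, and neighbouring spacers can pair with a repeat and disrupt it. The ribozymes only free the ends of the whole array. In doing so they also remove its cap and tail, so it might decay before Cas12a binds. Results with such arrays differ between labs, and some edit very well, so these are only risks, but either would make a good nuclease look weak.

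Now consider the scoring. Requiring all four genes lets the worst guide set the ceiling. If the genes were edited independently, Cas9's result would mean about 91 percent per gene. Cas12a's could mean 65 percent at each, or three genes at 91 percent and one at about 23 percent. Those are very different diagnoses, and your amplicons already distinguish them. One lagging gene would suggest a local guide problem, while a uniform deficit could reflect either overall guide supply or the enzyme.

So I'm confident that this Cas12a construct is worse, but I wouldn't yet rate the nuclease that way. Split the existing results by gene, then compare the present array in protoplasts with a cassette in which each of the same guides has its own ribozyme pair, expressing both from DNA with the same nuclease. If editing recovers, take that cassette into transformants. If it doesn't, Cas9 becomes the better supported choice for these four genes. Since the PAM suits your future targets, keep LbCas12a until that small comparison is in.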